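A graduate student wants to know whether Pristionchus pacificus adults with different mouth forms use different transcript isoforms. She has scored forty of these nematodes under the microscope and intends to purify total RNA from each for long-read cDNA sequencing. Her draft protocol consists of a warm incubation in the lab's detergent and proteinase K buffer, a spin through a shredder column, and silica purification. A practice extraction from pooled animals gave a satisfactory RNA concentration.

**Question 1. Does the satisfactory concentration show that her protocol is ready?**

It does not, because fragmented RNA still registers in a concentration assay. Warm digestion can badly damage RNA while leaving yield unchanged, probably because nucleases remain active as the animal slowly dissolves. Later shearing and purification cannot repair the breaks. Oligo(dT) priming would then produce short cDNAs biased toward 3′ ends, and uneven damage could pass for isoform differences.

**Question 2. How should she extract the RNA?**

She should omit the incubation entirely and bead-mill intact animals, for example in a TissueLyser followed by RNeasy purification. In C. elegans, this recovers about as much RNA and keeps it essentially whole.

As a starting recipe, she loads each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol, which quickly inactivates nucleases. She adds one washed animal in minimal liquid and confirms its arrival. She mills at once for 2 minutes at 20–30 Hz at room temperature, reverses the rack, and repeats. After a 3-minute spin at full speed, she either freezes the supernatant at −80°C or mixes it with an equal volume of 70% ethanol for the column, eluting in the minimum permitted volume.

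**Question 3. How will she know that it works in her species?**

Support for the method is limited and its integrity evidence concerns pooled C. elegans, so she needs a pilot. One animal gives too little RNA for dependable quality checks, as she should tell her sequencing facility. She therefore tests three pools of about 30, using fluorometry for yield and capillary electrophoresis to look for sharp ribosomal peaks and an RNA Quality Number of at least 8. Carcasses or low yield call for longer milling or smaller beads, while poor integrity calls for less delay and warming. Finally, she runs a control pool beside the real samples and inspects each animal's cDNA sizes and gene-body coverage.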